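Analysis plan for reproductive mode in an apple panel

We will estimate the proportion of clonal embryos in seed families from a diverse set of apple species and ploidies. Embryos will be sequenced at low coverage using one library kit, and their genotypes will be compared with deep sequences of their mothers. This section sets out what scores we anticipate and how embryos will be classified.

We expect most families to suit shared cutoffs. However, some tetraploid apples mismatch their own DNA through genotyping error, which can lower homozygous match by over ten percentage points and make clones appear outcrossed. Using a single kit does not prevent this.

Each family will therefore include two maternal replicates at 3X. Replicates and embryos will be scored against the deep library at a minimum of 50 homozygous and 50 heterozygous maternal sites.

Mothers whose replicates agree will be pooled. A lone poor replicate will be repeated. If both fall well below the panel, including a normal mother of equal ploidy, we will audit reference identity, mapping and calling, and group her separately if the deficit persists.

Within groups, both cutoffs will come from fifth-percentile quantile regression on replicates and known clonal embryos. The heterozygous cutoff will vary with coverage and take its baseline from those clones. Groups lacking clones will have it lowered by the ordinary gap between replicates and clones.

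Because accuracy in affected families is not established, we will list them as unresolved unless seed cytometry or deeper genotyping supports their calls.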